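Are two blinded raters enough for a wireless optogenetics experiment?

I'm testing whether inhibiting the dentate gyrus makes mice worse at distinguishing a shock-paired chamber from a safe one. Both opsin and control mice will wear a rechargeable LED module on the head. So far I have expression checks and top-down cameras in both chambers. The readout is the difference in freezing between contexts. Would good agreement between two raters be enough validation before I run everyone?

Best answer: No, because both raters can make the same mistake. Mice burdened by head hardware may sit with it braced on the floor or a wall. Reviewing that posture won't reveal whether they are freezing or taking a break. Rest in the safe chamber could pass for generalized fear, while throwing out those periods also throws out true freezing. Equipping both groups doesn't rescue you, since it can blur the context difference in both.

Do a dry run first. Get a few never-shocked mice used to the setup, then video them through the side wall for your full test duration, with and without modules. Tally walking, stillness, and bracing. The warning rests on slim evidence from recording headstages, so this is how you learn whether it applies to your LED.

If the module causes bracing or pushes stillness outside its normal daily range, try a smaller battery or a supported fiber tether, and recheck. Once heads are carried normally, go ahead, reporting uncertain time and testing your result with it counted both ways.

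If bracing stays common, don't publish freezing from those mice. A separate group without modules can establish context discrimination, though testing inhibition itself will require hardware they can carry.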